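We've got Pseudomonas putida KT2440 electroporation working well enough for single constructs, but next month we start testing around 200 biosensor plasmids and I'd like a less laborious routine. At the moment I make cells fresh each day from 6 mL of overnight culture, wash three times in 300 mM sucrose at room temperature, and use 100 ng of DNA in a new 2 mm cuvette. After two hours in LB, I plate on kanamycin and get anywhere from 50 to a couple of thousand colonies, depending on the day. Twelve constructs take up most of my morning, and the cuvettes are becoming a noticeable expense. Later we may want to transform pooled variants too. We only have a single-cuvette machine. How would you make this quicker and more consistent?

I'd make one large frozen batch of cells and reuse the cuvettes. You only need a few colonies per construct, so you can afford to lose some efficiency.

Grow 250 mL to an OD600 of about 0.6 to 0.8, since overnight cultures vary in age and condition. Wash three times in cold 300 mM sucrose, resuspend in 2.5 mL of sucrose with 10% glycerol, and freeze 50 µL aliquots at −80°C. Test a few against your current method before scaling up.

Run 24 constructs per session with 100 ng each at 2.5 kV, 25 µF and 200 Ω. Recover in a deep-well block prefilled with LB, try cutting recovery to one hour at 30°C, and streak 20 to 50 µL on half a kanamycin plate.

Rinse cuvettes immediately with water, then 70% ethanol, and dry them fully. Retire any that crack or arc. Ethanol doesn't destroy DNA, so include a no-DNA pulse in a reused cuvette and confirm important clones by PCR.

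If your plasmids carry oriT, as pSEVA vectors do, triparental mating is quicker still. Mix donor, helper and KT2440 in 96-well format, spot on LB overnight, then streak on M9 citrate with kanamycin to exclude E. coli.

For pools, use fresh cells and new cuvettes, combine several pulses, and plate dilutions to confirm at least ten transformants per variant.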